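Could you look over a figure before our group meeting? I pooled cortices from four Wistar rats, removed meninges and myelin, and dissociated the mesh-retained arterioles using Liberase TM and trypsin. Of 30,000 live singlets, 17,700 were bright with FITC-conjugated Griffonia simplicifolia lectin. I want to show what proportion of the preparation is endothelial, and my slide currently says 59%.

Change the slide to "Lectin-positive cells, presumptive vascular smooth muscle (59%)". That reagent is a familiar endothelial stain in mouse brain, but in rat digests like yours it can bind the muscle cells and spare the endothelium. Your endothelial share may be only half that figure or less. Experience varies among laboratories, so settle it on your next preparation.

1. Most importantly, put lectin-FITC and anti-CD31-PE in the same tube. Expect two distinct single-positive clouds. Many double-positive cells would mean that lectin alone cannot identify smooth muscle in your hands.
2. Include a viability dye and anti-CD11b in its own channel to exclude microglia and macrophages.
3. Report endothelium as the percentage of live singlets that are CD31-positive and CD11b-negative.
4. Report smooth muscle as 100 × lectin-positive, CD31-negative, CD11b-negative cells ÷ live singlets.
5. Sort the latter cells for quantitative RT-PCR. Drop "presumptive" once Acta2 and Myh11 prove enriched and endothelial, myeloid, glial and neuronal markers prove depleted.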